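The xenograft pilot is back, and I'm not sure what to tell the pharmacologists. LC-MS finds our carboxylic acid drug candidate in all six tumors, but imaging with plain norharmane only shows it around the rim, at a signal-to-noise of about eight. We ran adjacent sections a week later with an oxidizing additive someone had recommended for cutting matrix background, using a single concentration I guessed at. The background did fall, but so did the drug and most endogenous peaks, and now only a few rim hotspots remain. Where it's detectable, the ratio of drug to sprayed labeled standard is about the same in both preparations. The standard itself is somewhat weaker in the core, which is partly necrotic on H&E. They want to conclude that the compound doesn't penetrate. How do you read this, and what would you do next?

Tell them the drug is detected at the rim, but core exposure is unresolved. Starting from a signal-to-noise of eight, a two- to threefold drop would hide it, and the weaker standard shows that suppression contributes. Poor delivery to necrotic tissue is plausible, but wouldn't prove poor penetration of viable tumor.

The unchanged ratio suggests the additive simply cost sensitivity, possibly because too much coarsened the crystals. Those hotspots add no evidence.

Next, dissect rim, viable interior and necrosis from adjacent sections for LC-MS/MS, which should settle it. Then reimage with plain norharmane, larger pixels and MS/MS if available, normalizing to the standard and averaging within H&E regions. Spot drug dilutions onto viable and necrotic areas of untreated tumor, so a blank core can be reported as below a stated concentration.

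If the additive was peracetic acid, its useful window is narrow and unproven for your drug. Compare 0, 2, 3.5, 5 and 7 mM in 10 mg/mL norharmane on spotted tissue, seeking higher raw signal and fine, even crystals.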